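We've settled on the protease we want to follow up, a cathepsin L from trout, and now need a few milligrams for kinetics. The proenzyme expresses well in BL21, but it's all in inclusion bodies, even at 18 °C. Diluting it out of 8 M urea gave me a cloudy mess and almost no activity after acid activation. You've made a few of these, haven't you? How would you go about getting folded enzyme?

I'd stay with the inclusion bodies and refold more dilute, at alkaline pH with a redox couple. Cloudiness means aggregation, usually from too much protein or mispaired disulfides. Keep the whole propeptide, which is needed for folding, but omit the signal peptide.

1. Wash the inclusion bodies twice with 1% Triton X-100, then with 2 M urea and plain buffer.
2. Dissolve at 5 to 10 mg/ml in 6 M guanidine hydrochloride, 50 mM Tris pH 8 and 20 mM DTT for two hours. Spin hard, then desalt into the same buffer without DTT just before use.
3. Drip into cold, stirred 50 mM Tris pH 8.5, 0.5 M arginine, 1 mM EDTA, 3 mM reduced and 0.5 mM oxidised glutathione, to 20 to 50 µg/ml. Leave for two days at 4 °C.
4. Concentrate, dialyse into 20 mM Tris pH 8 with 150 mM NaCl, and clarify. Isolate the monomer by gel filtration, since aggregates can drag good protein down on acidification.
5. Activate a small portion in acetate at pH 4 to 4.5 with 2 to 5 mM DTT and 1 mM EDTA. Use 20 to 25 °C, as trout enzyme may be heat sensitive. Follow Z-FR-AMC activity and the shift to roughly 25 to 30 kDa over a few hours, then stop at peak activity by returning to pH 5.5 on ice.

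Before scaling up, screen 1 ml refolds varying pH, arginine and glutathione ratio. Score them by activity after activation, because clear solutions can still be misfolded. Recovery may be only 5 to 10%, so allow a few litres.

If nothing gives useful activity, switch to secreting the proenzyme from Pichia, which works well for many cathepsins L, though it may glycosylate them. SHuffle cells are a quicker gamble if you need to stay in E. coli.

Store it frozen as proenzyme, and titrate each activated batch with E-64 so your kcat reflects active enzyme.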